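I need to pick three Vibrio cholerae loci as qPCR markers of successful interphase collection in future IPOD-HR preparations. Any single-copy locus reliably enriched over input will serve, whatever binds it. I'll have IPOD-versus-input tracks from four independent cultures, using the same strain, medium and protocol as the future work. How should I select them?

Most people would worry that enrichment won't carry over between conditions, but ours will be identical.

I do notice that I'm choosing among the survivors of a selective step, and survivors can misrepresent the whole. Dropping species-poor fossil sites, for example, can change which habitats a range model is tested on. In V. cholerae, AT-rich acquired regions overlapping H-NS binding are often depleted from the interphase, so a silencing survey needs negative domains too, verified before polymerase subtraction.

That depletion may well occur here, but it only misleads if I claim completeness or call the rest unbound. I just need three well-recovered loci, and a depleted one could never qualify. I'll call positive domains as usual, rank them by enrichment across all four cultures, and design primers within the best three single-copy regions.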